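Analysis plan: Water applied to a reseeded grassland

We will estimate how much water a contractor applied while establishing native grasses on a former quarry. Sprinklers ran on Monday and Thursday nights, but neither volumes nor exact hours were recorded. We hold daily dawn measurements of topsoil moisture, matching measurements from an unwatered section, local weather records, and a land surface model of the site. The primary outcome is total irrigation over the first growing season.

Each reading records what drainage, roots and evaporation have left of earlier water. Concentrated watering can leave modeled soil wetter overall than an equal continuous supply, and 0.01 cm³/cm³ can alter inferred irrigation by a fifth or more. Assuming continuous delivery could therefore overstate twice-weekly watering by roughly a third.

We will confine simulated irrigation to Monday and Thursday nights, repeat across plausible hours, and report the spread. Because findings elsewhere are mixed, we will first compare equal-water runs and estimate the error as (pulsed − continuous mean dawn moisture)/S, where S = Δmoisture/Δirrigation.

We will check offsets on the unwatered section, without rescaling to unirrigated climatology. In each 20-day window, 100 amounts balanced around plausible use will receive weights exp(−Σ(observed − simulated)²/(2σ²)), σ being the observation error standard deviation. After normalizing, we will subtract rain from the weighted mean input and resample states.

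Synthetic seasons with matched and mismatched schedules will determine the final window length. Acceptance will depend on seasonal bias, since high correlation can conceal inflated totals.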